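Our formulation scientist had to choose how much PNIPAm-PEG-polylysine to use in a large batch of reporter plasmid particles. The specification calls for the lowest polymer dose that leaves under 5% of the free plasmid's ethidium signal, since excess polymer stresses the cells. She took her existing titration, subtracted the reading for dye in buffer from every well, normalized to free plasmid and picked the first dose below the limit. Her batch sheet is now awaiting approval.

Hold the batch sheet, because the possible error is as large as the specification itself. Polymers of this family can suppress ethidium fluorescence by something like 25% in the absence of DNA. Subtracting unquenched dye then removes too much. With a background one third the size of the net free-plasmid signal, an apparent 2% would really be near 10%, and even a well equal to dye in buffer would fail.

The 25% value is too uncertain to apply as a fixed adjustment. Instead, she should repeat the series alongside identically treated polymer-and-dye wells at every dose. From each particle reading, subtract its own DNA-free partner. Divide by the difference between free plasmid with dye and dye in buffer, then multiply by 100.

She can then select the lowest dose that stays clearly under 5%, allowing for the correction being approximate, and verify binding on a gel. If the corrected curve flattens above 5%, no tested dose qualifies. Complexation may still be good, but the team must reconsider the limit or the formulation before scaling up.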